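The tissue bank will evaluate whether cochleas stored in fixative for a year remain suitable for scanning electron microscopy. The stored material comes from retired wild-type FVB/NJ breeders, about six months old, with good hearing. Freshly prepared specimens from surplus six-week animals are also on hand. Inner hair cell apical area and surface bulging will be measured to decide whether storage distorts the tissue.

Fresh comparison specimens will come from six-month FVB/NJ breeders, sampled at the same cochlear location. Despite good hearing, this strain can develop enlarged, knobbed cuticular plates by around four months, so young specimens could make well-preserved tissue seem distorted. The fresh older samples will also test whether this finding, so far limited to one colony, holds locally. Where bulges remain doubtful, radial sections from both groups will be checked by transmission electron microscopy for a normal, homogeneous, dense plate. Only changes beyond those in equally old animals will count against storage.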